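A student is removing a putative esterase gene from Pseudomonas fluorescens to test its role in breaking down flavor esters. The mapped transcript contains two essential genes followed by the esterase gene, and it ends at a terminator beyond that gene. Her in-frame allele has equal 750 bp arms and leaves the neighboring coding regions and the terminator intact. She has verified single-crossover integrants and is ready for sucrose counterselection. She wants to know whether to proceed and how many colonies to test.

Each integrant carries a wild-type allele and a deletion allele, separated by vector. A second crossover removes the vector. Recombination in the arm used for entry restores wild type, while recombination in the other arm leaves the deletion. Equal arms make these events about equally likely.

Let w be the mutant's recovery relative to wild type. The expected mutant fraction is then p = w/(1 + w), which is one half when the deletion costs nothing.

When essential genes lie downstream, w can approach zero even for a dispensable target, because an in-frame deletion may remove their promoter or destabilize their message. That arrangement can justify a retained resistance cassette whose promoter faces those genes. Here, however, the esterase gene comes last. No essential gene follows it, so there is no downstream expression for a cassette to sustain. The ordinary unmarked deletion is the right choice.

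The chance of missing the mutant among n independent segregants is (1 − p)^n. For a miss probability no greater than a, she needs n ≥ ln(a)/ln(1 − p). With p = 0.5 and a = 0.01, seven suffice. Allowing for uneven recombination with p = 0.2 raises that to 21. The procedure follows from this.

1. Grow integrants without antibiotic in separate small cultures, and plate on sucrose.
2. Pick about two dozen colonies, ideally one per culture to avoid siblings.
3. Confirm that they have lost the vector's resistance.
4. Identify deletions with primers outside the arms, verify that no intact copy remains, and sequence the junction.
5. Measure ester breakdown in the parent, the mutant and the mutant carrying the esterase gene in trans.

Should no deletion appear, setting (1 − p)^n = 0.05 gives a 95% upper bound on p near 3/n, or about 12% for 24 segregants. She would then check the construct and consider a cost of losing the esterase itself. Nothing at present calls for a redesign.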